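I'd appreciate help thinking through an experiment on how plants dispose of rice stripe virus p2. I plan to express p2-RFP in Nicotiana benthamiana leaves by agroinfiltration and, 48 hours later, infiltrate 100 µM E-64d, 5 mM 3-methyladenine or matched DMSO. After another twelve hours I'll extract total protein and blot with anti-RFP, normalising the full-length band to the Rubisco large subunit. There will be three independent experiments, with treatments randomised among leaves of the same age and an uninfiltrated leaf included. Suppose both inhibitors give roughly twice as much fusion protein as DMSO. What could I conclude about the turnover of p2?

Both inhibitors came into use in animal cells, and they depend on entering the tissue and finding conserved targets. Leaves meet those requirements. Infiltration bypasses the cuticle, E-64d inhibits vacuolar cysteine proteases, and 3-methyladenine inhibits the PI3 kinase needed to form autophagosomes. These are customary plant doses. Neither drug is wholly specific, but they act at different stages, so their agreement is informative.

The inhibitors might instead stabilise RFP or increase transient expression. RFP is long-lived and fairly resistant to vacuolar digestion, however, and the measurement concerns the full-length fusion. Doubling a steady pool in twelve hours by blocking degradation implies a half-life of roughly eight hours or less, much faster than expected for the tag alone. An expression artefact would require two unrelated compounds to raise synthesis substantially and similarly, two days after agroinfiltration. That is possible but less likely.

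Rubisco can itself be degraded by autophagy, but its large pool changes little over twelve hours in healthy leaves. Protecting it would also reduce the normalised increase.

The reasonable conclusion is that p2, measured as its RFP fusion, is turned over at least partly through autophagy and vacuolar proteolysis in N. benthamiana. The result does not give an exact half-life, exclude a proteasomal contribution or establish selective recognition of p2. Treating free RFP in parallel and measuring the fusion transcript would confirm specificity, while silencing ATG5 or ATG7 would test the pathway independently.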